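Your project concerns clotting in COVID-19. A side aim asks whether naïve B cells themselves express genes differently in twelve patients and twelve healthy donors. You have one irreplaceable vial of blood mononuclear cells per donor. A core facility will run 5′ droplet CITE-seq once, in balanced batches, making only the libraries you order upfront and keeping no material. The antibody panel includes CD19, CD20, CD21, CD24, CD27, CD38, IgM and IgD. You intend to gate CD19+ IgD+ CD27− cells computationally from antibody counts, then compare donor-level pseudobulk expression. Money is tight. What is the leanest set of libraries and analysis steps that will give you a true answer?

A pseudobulk profile adds together whatever cells fall inside your gate. It can change because naïve cells alter their expression, or because the gate holds a different mixture in patients. Only the first answers your question, so consider what else is CD19 positive, IgD positive and CD27 negative.

Transitional cells qualify, as do activated cells with low CD21, and infection can shift the abundance of both. Your panel already handles these at no extra cost. High CD24 and CD38 identify transitional cells, and requiring CD21 removes much of the activated population.

The harder group is memory cells that retain IgD but lack CD27, though results differ between labs on how much of this gate they make up. They can resemble naïve cells across your listed antibodies, and even a modest increase could make memory-associated genes appear induced. Removing them by RNA clustering is partly circular, because you might discard the very expression changes you hope to find. Somatic mutations in the B cell receptor provide independent evidence of previous activation. An unmutated receptor does not prove naïvety, but a clearly mutated one argues strongly against it.

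Ordinary 5′ expression reads will not reliably reconstruct those sequences. You need a receptor enrichment library, and since the core keeps nothing, you cannot add it later. T cell receptor libraries contribute nothing here. Your balanced batches already address processing differences, and comparing donors correctly avoids treating cells as independent replicates.

Order gene expression, antibody and B cell receptor V(D)J libraries upfront. Within your gate, keep CD21-positive, nontransitional cells with unswitched, essentially unmutated heavy chains, then compare donor pseudobulks with batch in the model. Hidden memory cells are a risk rather than a certainty, but I am fairly confident that the extra library is worth its cost for samples you can never revisit.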